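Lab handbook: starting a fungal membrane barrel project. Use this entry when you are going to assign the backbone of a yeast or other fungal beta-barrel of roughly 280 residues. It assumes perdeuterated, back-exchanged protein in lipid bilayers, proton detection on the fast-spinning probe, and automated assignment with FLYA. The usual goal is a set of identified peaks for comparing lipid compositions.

Most people would book just the six standard 3D spectra. In barrels this large, those can yield confident assignments for only about a quarter of the sequence, even with excellent resolution. That figure is unconfirmed for fungal proteins, so leave room to check.

1. Reserve time for the six plus one pair, either (H)COCANH with (H)(CO)CACONH or (H)N(CO)(CA)NH with (H)N(CA)(CO)NH. Either pair can roughly double coverage.
2. Run FLYA on the six first, accepting shifts that agree in at least eight of ten runs. If coverage meets your needs, skip to step 5.
3. Inspect the gaps to decide how to use the remaining time. Record the pair if peaks have several candidate neighbors. Try longer averaging first if linking peaks are weak. If many are missing even from (H)CANH, investigate motion, back-exchange and sample quality.
4. Give additional experiments low priority, since the expected return is only another 5–10% of the sequence.
5. Verify the assignments in the spectra, because runs can agree on a wrong answer. Then begin the lipid comparison.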